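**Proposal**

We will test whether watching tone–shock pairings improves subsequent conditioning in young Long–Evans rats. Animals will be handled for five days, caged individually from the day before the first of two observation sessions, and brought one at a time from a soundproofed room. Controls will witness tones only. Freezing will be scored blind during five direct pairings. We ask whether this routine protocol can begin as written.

**Review**

The obvious objection, that waiting rats might learn from overheard distress calls, is answered by the soundproofed room.

My concern is a preparatory step treated as though its influence ended at the chamber door. Organisms keep physiological traces of their upkeep, and uniform testing does not wipe these away. In microbiology, Acinetobacter from a shaken starter culture makes less biofilm than that from an unshaken one, even at matched density, probably because signals between cells fail to build up. The assay is then left with less signal to work with.

Individual caging is this proposal's starter condition. If it lowers the observers' later learning, the authors could find little advantage over controls and wrongly decide that these rats gain nothing by watching.

There is a specific reason to suspect that direction. Although brief isolation is used to raise social motivation, C57BL/6J mice isolated from 24 hours before observation show weaker fear acquisition. The mechanism is unknown, and rats may differ. I recommend keeping observers with familiar cagemates before and between sessions, with only short separations for procedures. Should the authors want to retain individual caging, they should first cross grouped and single housing with paired and tone-only demonstrations in one batch. An interaction would show that housing alters the benefit of watching.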